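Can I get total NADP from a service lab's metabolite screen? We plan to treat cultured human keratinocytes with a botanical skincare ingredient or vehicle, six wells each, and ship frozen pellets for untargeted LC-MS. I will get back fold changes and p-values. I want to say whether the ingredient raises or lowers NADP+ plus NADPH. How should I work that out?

You could end up announcing an increase when the pool really falls. Untargeted screens can reverse this direction even with replicates and matched controls. Only one case, in cancer cells, establishes this, and nobody knows the cause, so test your keratinocytes before making the claim.

Plate both groups again, because rerunning the shipped material cannot undo its handling. Rinse twice with PBS, leave the cells attached, and quench on dry ice in acidified 2:2:1 acetonitrile:methanol:water containing the internal standard 15N5-ADP. NADPH is unstable in acid, so promptly add 3 volumes of 2 M ammonium bicarbonate per 22 of extract to reach pH 8. Freeze-thaw and sonicate three times, then spin, keeping the extracts on ice.

Request targeted LC-MS with separate NADP+ and NADPH calibration curves. Add the amounts, and put both datasets on a per-cell basis.

If they match, report that direction. If not, check recovery by spiking both forms into both groups at extraction. Give the targeted answer and disclose the conflict, unless uneven recovery could account for that answer, in which case make no directional claim.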